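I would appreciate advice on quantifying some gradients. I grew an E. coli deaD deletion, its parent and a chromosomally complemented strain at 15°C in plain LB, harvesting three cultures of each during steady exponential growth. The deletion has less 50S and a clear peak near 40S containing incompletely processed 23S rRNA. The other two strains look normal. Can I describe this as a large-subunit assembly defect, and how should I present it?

Yes, that is the right reading. A peak in this position is ambiguous after drug exposure: roughly a generation in vancomycin in the cold can produce one, perhaps by lysing cells, and translation inhibitors can disturb assembly indirectly. Your cells were growing steadily in plain LB, so there is no drug effect to separate out. DeaD is also an established 50S assembly factor, and both the immature rRNA and the rescue fit that role.

Go ahead with the standard analysis. Subtract a blank gradient, align the traces, and use the same boundaries to integrate the 30S, 40S, 50S, 70S and polysome regions in every sample. Divide each area by the total ribosomal area to correct for loading. Plot the individual cultures with their mean and spread, next to representative traces drawn on a common scale.

Report 23S processing as immature/total, alongside equivalent fractions from the parent. You can then state that losing deaD impairs large-subunit assembly at 15°C and that restoring the gene corrects it.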